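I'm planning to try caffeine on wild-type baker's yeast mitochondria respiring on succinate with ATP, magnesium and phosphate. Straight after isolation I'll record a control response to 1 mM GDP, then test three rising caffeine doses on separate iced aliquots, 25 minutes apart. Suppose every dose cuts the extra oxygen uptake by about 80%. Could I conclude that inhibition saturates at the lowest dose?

In that design, being the control and being first are the same thing. Whenever a sample changes once and then steadies, all later treatments differ from the starting reference by a similar amount, which looks just like saturation.

This preparation can make exactly that change unaided. GDP raises respiration roughly 2.3-fold in trace one, but roughly 1.25-fold over the following hours. That is an 80% loss of increment, so your result wouldn't establish any inhibition at all.

Keep the initial, untreated GDP trace out of the dose curve and report it by itself, since randomizing would merely hand the big response to another condition. Wait 15–30 minutes, then run vehicle until two consecutive baseline-subtracted responses agree within your usual error. Now interleave doses with vehicle in balanced order, finish on vehicle, and judge caffeine only against those plateau controls.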